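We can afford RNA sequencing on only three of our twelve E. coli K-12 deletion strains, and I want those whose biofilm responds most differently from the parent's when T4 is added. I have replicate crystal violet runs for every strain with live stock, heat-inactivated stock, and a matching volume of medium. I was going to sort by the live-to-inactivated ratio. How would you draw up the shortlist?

Sort on live divided by medium instead. Inactivated stock can itself thicken biofilm, masking stimulation and inflating apparent clearance. If that response varies by strain, you could spend your budget on mutants that merely react differently to heated lysate.

For each strain and run, divide the blank-corrected live mean by the blank-corrected medium mean, then choose the three mutants consistently furthest from the parent. Tabulate inactivated divided by medium as a separate treatment. Reports of this effect are mixed, so use that column to see whether your strains actually depart from one.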